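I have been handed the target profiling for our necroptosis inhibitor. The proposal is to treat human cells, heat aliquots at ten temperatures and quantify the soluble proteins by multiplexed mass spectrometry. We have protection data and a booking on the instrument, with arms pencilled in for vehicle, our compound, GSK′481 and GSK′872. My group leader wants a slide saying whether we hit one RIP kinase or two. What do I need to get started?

First I must get purified human RIPK3 kinase domain, because that is where my reference will respond. In heated cells, I expect RIPK3 with GSK′872 to track vehicle despite the compound's potency. Mass spectrometry still measures what stays soluble, so I cannot count on a different detector to supply a positive control. RIPK3 could be missing from our hit list even if we bind it.

I will run SYPRO Orange melts with our compound in threefold steps down from 30 µM, beside vehicle and 30 µM GSK′872. After trimming each trace past its peak, I will fit a Boltzmann sigmoid and subtract the vehicle midpoint. Next comes a four-hour ADP assay with 10 nM RIPK3 and 10 µM ATP, taking 1 µM GSK′872 as total inhibition. My slide can say "probably spares the RIPK3 kinase domain" only if the reference scores in both and ours scores in neither.

The booking remains useful for RIPK1. Since the missing shift comes from limited western blot evidence, I will still look for a small, repeatable RIPK3 change.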